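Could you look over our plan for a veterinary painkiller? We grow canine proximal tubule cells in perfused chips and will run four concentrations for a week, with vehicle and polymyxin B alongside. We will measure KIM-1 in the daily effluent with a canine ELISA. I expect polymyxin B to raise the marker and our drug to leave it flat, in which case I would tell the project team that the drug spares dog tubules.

Add a cell count before you tell them that. In Nortis chips with primary human cells, C14 benzalkonium chloride can kill cells without clearly raising KIM-1, even while polymyxin B raises it. That is a reason to check your canine system, since a response to the control cannot validate a negative for the painkiller.

Keep the ELISA, and on the last day stain those same chips, at all four concentrations and in both controls. Use Hoechst 33342 for nuclei, ethidium homodimer-1 for dead cells and calcein AM for live ones. Count at least three random regions per tubule, treating each chip as one replicate. Percent viability is 100 × (nuclei − dead cells) / nuclei. Compare total nuclei with vehicle as well, because cells that have washed away cannot be stained.

Measure the drug and its metabolites in inlet medium and effluent by LC–MS/MS, with a cell-free chip to estimate losses to the device. Tell the team there was no detectable injury only where KIM-1 and the counts are both negative and exposure is confirmed.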